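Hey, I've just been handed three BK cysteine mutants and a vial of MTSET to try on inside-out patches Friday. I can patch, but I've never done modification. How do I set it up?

Record a baseline, apply MTSET, wash it out and record again on the same patch. A change that survives washout suggests modification. Get the parent construct too, since native BK cysteines, notably C430, can respond.

- Keep the powder desiccated at -20 °C and warm the vial before opening. Make 100 mM stock in cold water and freeze single-use aliquots. Dilute immediately before each application, because its half-life in buffer is roughly ten minutes.
- Use symmetrical 140 mM potassium at pH 7.2, with fixed, buffered calcium and no reducing agents.
- Let the patch settle for five minutes, then collect two matching conductance-voltage curves and check that switching to vehicle does nothing.
- Apply 200 µM for up to two minutes, pulsing to around half activation every two seconds. Use less if the change is too fast to follow, or 1 mM if nothing happens.
- Wash for two minutes and repeat the curve. Judge amplitude and midpoint now, since MTSET can also block reversibly.

Aim for four or five patches per construct. The modification rate constant is one divided by the product of the time constant and concentration.

If a mutant seems silent, retry with channels mostly open, though modification can also have no functional effect. Change coverslips after every application, because the remaining cells have been exposed.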